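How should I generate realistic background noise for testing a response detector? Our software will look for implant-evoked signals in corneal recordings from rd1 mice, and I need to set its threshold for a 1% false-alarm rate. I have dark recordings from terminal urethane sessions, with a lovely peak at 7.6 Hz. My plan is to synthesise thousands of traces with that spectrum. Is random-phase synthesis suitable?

First replace the template with recordings made under ketamine/xylazine. Your peak is what urethane typically makes of the rd1 rhythm: tall, around 7-8 Hz and only about 1 Hz across. Ketamine/xylazine leaves it at 10-15 Hz, consistent with isolated retina, and about 4 Hz broader, whether or not the mouse is paralysed and ventilated. A detector calibrated on your template could mistake ordinary 12 Hz activity for responses.

Use 87.5 mg/kg ketamine with 10 mg/kg xylazine intraperitoneally and no benzodiazepine. Spontaneous breathing is adequate for rd1. Record in darkness at 0.1-500 Hz, sampling at 2 kHz. Filter five-second epochs at 1-45 Hz, discard artefacts and average each eye's spectra.

Next, fit log power as an aperiodic background plus Gaussian peaks. Convert each fit to linear power, take its square root, assign random phases and inverse-transform. Use every animal's fit so that the centres vary, then check the threshold on real, held-out traces.

The anaesthetic evidence comes from few mice and does not cover wakefulness, so recalibrate before any awake use.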